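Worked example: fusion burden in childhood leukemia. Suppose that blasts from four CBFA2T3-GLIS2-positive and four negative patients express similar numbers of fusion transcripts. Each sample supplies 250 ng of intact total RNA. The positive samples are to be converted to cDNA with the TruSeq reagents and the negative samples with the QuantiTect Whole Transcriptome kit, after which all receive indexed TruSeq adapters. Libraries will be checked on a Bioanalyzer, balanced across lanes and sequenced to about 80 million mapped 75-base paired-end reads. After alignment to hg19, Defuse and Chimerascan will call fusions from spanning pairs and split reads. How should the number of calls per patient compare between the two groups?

The negative patients will probably have many more calls, even though the two groups truly express similar numbers of fusions. The excess will come from the way their cDNA was made.

Any short-read fusion call could be an artefact. Misalignment between related genes and occasional template switching during reverse transcription affect both groups, so these alone would add a broadly similar background. What matters is whether one group has a source of false junctions that the other lacks, and here it does.

The QuantiTect Whole Transcriptome kit ligates cDNAs into long molecules and then amplifies them by multiple displacement amplification. The ligation joins cDNAs from unrelated genes, and the amplification copies those junctions while adding some rearrangements of its own. Once this material is fragmented and sequenced, it yields pairs whose ends map to different genes, and reads split between them. These are the signals that Defuse and Chimerascan look for. The TruSeq route has no deliberate joining of cDNAs and produces far fewer chimeras.

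Filtering will remove many random junctions, but amplified ones can gain several supporting reads, especially at a depth of 80 million. Requiring both programs to agree will not solve this, since the chimeric molecules really are in the library. Shared adapters, balanced lanes and good Bioanalyzer traces cannot undo or reveal the earlier joining. The size of the excess will depend on the filters, and because kit and fusion status coincide completely, their effects cannot be separated statistically.

All eight samples should be prepared with TruSeq, for which 250 ng of intact RNA is enough. The counts should then be similar. Any candidate from an existing QuantiTect library should be confirmed by RT-PCR across the junction, using fresh, unamplified cDNA from the original RNA.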